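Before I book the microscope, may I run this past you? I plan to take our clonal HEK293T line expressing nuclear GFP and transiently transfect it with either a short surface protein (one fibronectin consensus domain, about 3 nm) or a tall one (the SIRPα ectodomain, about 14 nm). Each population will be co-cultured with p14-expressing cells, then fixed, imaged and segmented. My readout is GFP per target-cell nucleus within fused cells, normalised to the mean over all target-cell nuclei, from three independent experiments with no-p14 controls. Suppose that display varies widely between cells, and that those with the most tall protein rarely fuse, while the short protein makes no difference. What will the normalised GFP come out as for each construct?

Imagine that fusion works, your no-p14 controls are clean, and the two constructs nevertheless look identical. The step to examine is the link between GFP and display. Separate trafficking would not itself break that link, since a nuclear reporter made from the same transcript can track a surface protein well. Your GFP, however, comes from the clonal line's own integrated gene, while display depends on how much plasmid each cell happens to take up. Cell size or competition for expression machinery might correlate them weakly, but you need a strong correlation and have no reason to expect one. Excluding the highest displayers from fusion therefore leaves the GFP distribution essentially unchanged.

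Fusion can also dilute the signal, because soluble nuclear GFP can redistribute into the p14 cells' nuclei. That could lower the value appreciably for both constructs, by an amount reflecting syncytium composition and timing, and no-p14 controls would not reveal it. Histone-bound GFP would move much less.

I expect normalised GFP of about 1 for both the short and the tall construct, or below 1 for both if GFP spreads after fusion. You would not see the selective drop that reports exclusion of high SIRPα cells, even though the inhibition is real. Before booking, put a spectrally distinct nuclear reporter on the same transcript as each surface protein, such as H2B-mCherry through a 2A or IRES link, and check it against surface staining. That reporter should give about 1 for the short protein and below 1 for the tall one.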